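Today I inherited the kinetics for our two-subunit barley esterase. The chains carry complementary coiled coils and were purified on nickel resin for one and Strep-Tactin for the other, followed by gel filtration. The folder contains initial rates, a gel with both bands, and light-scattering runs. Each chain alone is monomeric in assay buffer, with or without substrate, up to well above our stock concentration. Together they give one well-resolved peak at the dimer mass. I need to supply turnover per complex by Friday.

Ordinarily I would divide rate by dimer concentration, which misleads when one chain forms a stable homodimer. That competitor can make up about half the pool despite coiled coils, two affinity steps and sizing. With EGFR/HER2, I would measure composition and replace EGFR's dimerization arm to disrupt homodimers selectively. My chains, however, each stay monomeric under the relevant conditions, so there is no competing dimer, and gel filtration has removed free subunits. I will fit the initial rates, divide the maximal rate by complex concentration, and report heterodimer turnover.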